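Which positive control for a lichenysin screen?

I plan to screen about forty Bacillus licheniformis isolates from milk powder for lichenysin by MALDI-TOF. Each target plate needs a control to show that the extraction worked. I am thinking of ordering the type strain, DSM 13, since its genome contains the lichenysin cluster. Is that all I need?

Choose a different control. DSM 13 has the cluster but shows no lichenysin by MALDI-TOF, so it would make a perfectly good extraction look like a failure. Other B. licheniformis strains do show the compound. Ask for one whose lichenysin has been identified chemically, and check that the evidence refers to the very strain you will receive.

Grow that producer with every batch of isolates in Landy medium at 30°C. At 24 and 72 hours, take cells and supernatant from each flask, since lichenysin appears in both. Vortex a loop of cells for 15 minutes in 50 μl of 50% acetonitrile with 0.1% trifluoroacetic acid, then centrifuge. Measure extract and supernatant separately with cyano-hydroxycinnamic acid matrix, in positive reflector mode over m/z 400–3500, and fragment candidate peaks.

When the producer gives lichenysin and an isolate does not, score the isolate as "not detected under these conditions". If the producer is blank too, the negatives cannot be scored. For your milk powder screen, order the verified producer in place of DSM 13.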